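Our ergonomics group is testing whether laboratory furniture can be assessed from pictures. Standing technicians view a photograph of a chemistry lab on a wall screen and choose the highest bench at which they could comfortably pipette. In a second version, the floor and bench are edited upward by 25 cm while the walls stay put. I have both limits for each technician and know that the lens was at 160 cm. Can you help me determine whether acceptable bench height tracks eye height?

A quick division by 160 and 135 cm could suggest that technicians partly ignore eye height when they are actually following it closely. People need not see their eye level at a photograph's vanishing point, and lifting the floor can lift that level too. Of your 25 cm, they might experience only half to three quarters.

Add a short session at the same standing position, showing one fixed bench in both versions in random order. Each technician places a horizontal marker at apparent eye level ten times per picture, starting five times from each of the upper and lower edges. Blank-screen trials will expose any general placement bias.

For each person and picture, take the screen distance from the bench's feet to the mean marker position. Multiply it by the depicted bench distance and divide by the viewing distance. Use this subjective eye height to normalize that person's bench limit, and present the result alongside the lens-based ratio.

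Whether bench judgments scale this way is unsettled, so examine paired differences and confidence intervals for both ratios before concluding anything.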